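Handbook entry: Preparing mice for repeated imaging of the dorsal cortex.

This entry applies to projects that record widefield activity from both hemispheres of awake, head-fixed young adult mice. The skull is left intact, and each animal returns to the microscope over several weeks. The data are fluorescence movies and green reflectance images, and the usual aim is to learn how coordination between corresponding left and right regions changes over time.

Mount the coverslip with UV-curing NOA61 alone. Superglue and methacrylate set unprompted and often preserve defects, each of which ruins measurements for a left-right pair.

1. Leave the bone chemically untreated, because EDTA adds no evident clarity and urea/detergent clearing seldom lasts.
2. Attach the plate to clean, dry skull and pause for ten minutes, so wet glue cannot contaminate the field.
3. Dispense NOA61 centrally, since filling the well produces an uneven surface.
4. Lay on a 10 mm coverslip, 0.15 mm thick, and feed adhesive under its edges to close the gaps.
5. **Search under magnification and clear all bubbles while the adhesive is liquid.** Anything left becomes permanent.
6. Cover the eyes and illuminate at 310–330 nm until solid, typically two to five minutes. Time a test drop beforehand to limit heating.
7. Cap the window before cementing and between sessions to protect the glass.
8. Record obscured area and vessel visibility immediately and weekly, excluding hidden pixels and their counterparts. This check matters because success varies among labs, mild haze can develop after two weeks, and durability beyond four is unestablished.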